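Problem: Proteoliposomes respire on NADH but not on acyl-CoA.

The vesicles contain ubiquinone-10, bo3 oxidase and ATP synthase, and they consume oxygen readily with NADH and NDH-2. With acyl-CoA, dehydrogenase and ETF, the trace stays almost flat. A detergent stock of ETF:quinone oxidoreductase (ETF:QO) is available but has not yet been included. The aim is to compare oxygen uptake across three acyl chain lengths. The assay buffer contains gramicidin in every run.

Most people would first add ETF:QO straight to the chamber, and here that is the right fix. It binds membranes spontaneously and supplies the missing link between ETF and ubiquinone.

Late addition causes trouble when the vesicles must make ATP. At about 0.5 µM and above it can impair coupling, probably through proton leak, so ATP experiments call for incorporating ETF:QO before detergent removal. Your buffer contains gramicidin, which already collapses the gradient, and you are measuring electron flow alone. Keep the vesicles you have.

1. Add ETF:QO to the suspension, starting at around 1 µM.
2. Add about 4 µM each of ETF and dehydrogenase, and let the trace settle.
3. Start with acyl-CoA and take the initial slope, subtracting the rate without ETF:QO.
4. Double the ETF:QO to see whether it limits the rate, then use one sufficient concentration for all three substrates.

If the trace remains flat, test the dehydrogenase's turnover and the activity of ETF and ETF:QO separately.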